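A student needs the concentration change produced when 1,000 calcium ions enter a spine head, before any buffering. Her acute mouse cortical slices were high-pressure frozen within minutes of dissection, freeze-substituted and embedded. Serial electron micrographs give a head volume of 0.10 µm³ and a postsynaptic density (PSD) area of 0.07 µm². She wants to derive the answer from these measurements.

Use the measured volume directly. If processing divides each head dimension by S, the original volume is S³ times the measured one. Aldehyde immersion with conventional dehydration can make S about 1.22 and S³ about 1.81, while sparing PSDs. Her slices were high-pressure frozen, which is the reference for those factors, so S = 1.

Therefore ΔC = ions/(Avogadro's number × volume) = 1,000/(6.02 × 10²³ mol⁻¹ × 10⁻¹⁶ L) ≈ 17 µM.

Reports on preparation effects vary, and slicing can cause swelling, so she should check whether modest volume changes alter her conclusion.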